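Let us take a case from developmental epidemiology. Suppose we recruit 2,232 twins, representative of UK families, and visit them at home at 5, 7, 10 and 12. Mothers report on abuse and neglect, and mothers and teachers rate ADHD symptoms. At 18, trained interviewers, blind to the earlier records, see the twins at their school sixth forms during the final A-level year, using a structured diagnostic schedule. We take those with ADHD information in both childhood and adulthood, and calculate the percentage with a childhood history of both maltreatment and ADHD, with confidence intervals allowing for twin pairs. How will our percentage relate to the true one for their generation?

With a representative cohort and blind interviewers, we might expect our percentage to match the generation's. But to be counted, a twin must be in a school sixth form at 18, and roughly half or more of young people are not. Both ADHD and maltreatment make low grades, exclusion and leaving school more likely, so we preferentially lose the very children we are counting. Their childhood records cannot help, because we require adult data too, and allowing for twin pairs only widens the interval around a biased figure. Our percentage will therefore be too low, probably substantially, unless we follow up the twins wherever they are at 18.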